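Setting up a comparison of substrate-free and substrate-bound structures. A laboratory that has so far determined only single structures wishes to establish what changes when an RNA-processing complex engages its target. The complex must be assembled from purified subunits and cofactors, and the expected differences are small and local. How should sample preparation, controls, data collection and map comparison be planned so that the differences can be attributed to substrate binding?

Assemble one batch and split it, adding substrate to one half and matched buffer to the other. Keep cofactors, free magnesium and handling identical, including carryover from assembly. Use excess substrate, at least tenfold above the Kd, confirm binding, and block catalysis identically in both. A nonbinding RNA is a useful third condition.

Prepare at least two independent pairs, freezing each together and collecting with the same microscope settings.

Process the datasets identically, then classify pooled particles to check that the bound state tracks with substrate addition. Compare independently refined maps with equal particle numbers and matched resolution and sharpening, aligned on a rigid core.

Attribute a change to binding only if it recurs and exceeds the differences between replicates. Check pixel calibration first, because small scale errors mimic movement. An empty RNA site may retain nucleotide added during assembly, even after dilution, so try fitting that to any small, isolated density there before proposing a displaced protein segment.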